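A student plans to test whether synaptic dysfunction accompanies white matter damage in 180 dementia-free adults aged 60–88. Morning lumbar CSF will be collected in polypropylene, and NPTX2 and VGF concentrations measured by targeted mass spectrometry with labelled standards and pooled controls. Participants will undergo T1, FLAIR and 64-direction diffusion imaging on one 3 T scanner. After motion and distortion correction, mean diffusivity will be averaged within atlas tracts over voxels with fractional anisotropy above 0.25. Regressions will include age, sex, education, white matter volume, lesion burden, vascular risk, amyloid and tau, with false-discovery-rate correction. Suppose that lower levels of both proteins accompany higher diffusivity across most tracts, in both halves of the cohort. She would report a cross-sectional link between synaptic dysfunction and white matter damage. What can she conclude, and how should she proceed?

Reading a concentration as a measure of tissue output assumes that the surrounding fluid has a comparable volume and turnover in everyone. In adults aged 60 to 88, CSF may not meet that assumption. Ventricular size, production and clearance vary considerably, and many brain-derived proteins rise and fall together between individuals. Low NPTX2 and VGF could therefore reflect generally dilute CSF as well as altered synapses. Labelled standards and pooled controls ensure that the concentrations are measured accurately, but cannot explain why they are low.

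This matters because the same physiology can affect the imaging. Enlarged ventricles and altered fluid handling can accompany more interstitial water and greater CSF contamination of tract voxels, both of which raise mean diffusivity. The anisotropy threshold removes the worst voxels, but partly contaminated ones can pass it. White matter volume and lesion burden do not directly capture CSF dilution, and adjusting for amyloid and tau may absorb only part of it, depending on how they are measured. Two proteins tracking diffusivity across most tracts is just what a shared fluid effect could produce, and it would replicate in both halves of the cohort.

Other concerns carry less weight. Morning sampling and polypropylene limit diurnal variation and adsorption, while one scanner and the planned corrections limit imaging artefacts. Causal direction remains unknown, but she claims only a cross-sectional link.

She could conclude that lower concentrations accompany higher diffusivity, but I see a substantial risk that calling this synaptic dysfunction would mislead. I am fairly sure the ambiguity is real, though unsure how much it explains. I would make two changes. She should adjust for a prespecified reference for general brain-derived CSF protein levels, ideally several non-synaptic proteins added to the assay, and include ventricular volume relative to head size from the T1 scans. An association that survives both would support her interpretation, whereas marked attenuation would leave it unestablished.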